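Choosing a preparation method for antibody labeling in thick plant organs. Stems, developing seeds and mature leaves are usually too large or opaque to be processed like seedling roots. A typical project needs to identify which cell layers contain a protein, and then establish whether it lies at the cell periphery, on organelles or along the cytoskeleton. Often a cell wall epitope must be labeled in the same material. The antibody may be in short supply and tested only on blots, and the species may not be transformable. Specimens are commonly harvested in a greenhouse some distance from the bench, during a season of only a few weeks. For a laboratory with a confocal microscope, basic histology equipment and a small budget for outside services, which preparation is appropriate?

Use sections in Steedman's wax, which melts near 37°C and preserves many protein, cytoskeletal and wall epitopes. Trim tissue at the greenhouse directly into 4% formaldehyde in microtubule-stabilizing buffer, infiltrate with a syringe vacuum, and fix for two hours or overnight cold. Refrigerated blocks outlast the season, and 10 µm sections need only about 50 µl of diluted antibody.

Test the antibody before the main harvest, alongside anti-tubulin and preimmune controls, since success on blots doesn't guarantee staining. Include unstained sections for autofluorescence.

If embedding destroys the epitope, try 50 to 100 µm vibratome sections, which also show cytoskeletal arrays better. LR White resin suits crumbly seeds and fine wall detail. Embed a few pieces in it anyway, saving the budget for immunogold if confocal localization remains ambiguous.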